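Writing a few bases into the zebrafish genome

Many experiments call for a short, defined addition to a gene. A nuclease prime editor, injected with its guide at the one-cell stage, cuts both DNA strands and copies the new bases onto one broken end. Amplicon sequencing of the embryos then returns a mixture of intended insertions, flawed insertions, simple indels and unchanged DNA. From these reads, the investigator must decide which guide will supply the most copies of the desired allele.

The choice that matters most is whether the guide carries a homology arm. A springRNA has none and leaves the second junction to end joining, which is often inaccurate. A pegRNA with a short arm generally gives several times more exact insertions, probably because annealing fixes that junction. Its extension consists, from the scaffold onward, of about 13 nt of homology template, the insert's reverse complement, and a primer-binding site of 10–13 nt.

Since flawed springRNA products often include copied scaffold, blocking the copying with an abasic spacer seems an easier remedy. This helps in cultured human cells. In embryos, however, those products decline with no detectable rise in exact ones.

Two measures keep the distinction clear. Yield is exact reads divided by all reads, whereas precision is exact reads divided by edited reads. Halving the edited total while holding exact reads constant doubles precision and supplies no additional useful alleles. Guides should therefore be ranked by yield.

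Only a few loci support these conclusions, and a modest spacer benefit remains possible. Test each new design on about ten separately sequenced embryos.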